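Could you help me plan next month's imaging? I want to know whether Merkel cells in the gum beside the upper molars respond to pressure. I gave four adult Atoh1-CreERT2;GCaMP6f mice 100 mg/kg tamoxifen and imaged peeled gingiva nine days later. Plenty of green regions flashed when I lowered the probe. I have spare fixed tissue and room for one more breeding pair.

Oral epithelial cells other than Merkel cells also raise their calcium under pressure, so a flash cannot identify its source. Your driver can put most of its label in those other cells.

Start with the spare tissue. Stain for GFP and keratin 8, and find the share of GFP-positive cells carrying both markers, or the share of area if outlines merge. The evidence for poor labeling is thin, so let this check decide whether your line stays. Meanwhile, call your flashes epithelial responses unless the responder itself is keratin 8-positive.

Unless nearly all the label overlaps, give the breeding space to VGLUT3-Cre with GCaMP6f and validate it likewise. Analyze only clustered cells, since most scattered gingival cells will lack keratin 8.

Peel after 2–3 hours in room-temperature dispase, mount basal side down beneath 1.5–2% low-melting agarose, and apply increasing one-second compressions 45–90 seconds apart. After registration and background subtraction, divide each 9–12 µm cell's fluorescence change by its baseline. Omit irregular patches and unrecovered cells, and verify viability with 75 mM KCl.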